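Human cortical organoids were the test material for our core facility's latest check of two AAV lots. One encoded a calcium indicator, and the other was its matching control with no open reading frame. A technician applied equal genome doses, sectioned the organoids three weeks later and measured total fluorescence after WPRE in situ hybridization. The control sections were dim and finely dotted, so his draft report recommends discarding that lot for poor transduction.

Dim, dotted images can arise because RNA lacking an open reading frame probably stays nuclear or decays quickly, while coding RNA fills the cell. Total fluorescence can therefore make a sound control lot look weak. Before discarding it, he should trace the territory containing labeled cells, dotted ones included, through serial sections and divide that area by total tissue area. He should compare the lots on this coverage. The evidence is thin and comes from rat brain, so he should also check vector DNA per cell in washed, healthy organoids.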